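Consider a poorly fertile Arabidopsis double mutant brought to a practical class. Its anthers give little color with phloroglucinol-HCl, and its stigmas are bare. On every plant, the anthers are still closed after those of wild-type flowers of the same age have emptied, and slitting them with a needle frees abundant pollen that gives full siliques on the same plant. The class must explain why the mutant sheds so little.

Phloroglucinol color reflects mainly coniferaldehyde residues, so an anther can lose it while remaining lignified and opening normally. When opening and contents are unknown, poor shedding could therefore be due to aborted pollen. Here both are known, because the anthers stay shut and hold plenty of pollen that sires seed. Draw the straightforward conclusion that dehiscence has failed. Cite the closed anthers and the successful hand pollination as the evidence, and record the faint color as a sign of a possible change in the amount or makeup of lignin.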